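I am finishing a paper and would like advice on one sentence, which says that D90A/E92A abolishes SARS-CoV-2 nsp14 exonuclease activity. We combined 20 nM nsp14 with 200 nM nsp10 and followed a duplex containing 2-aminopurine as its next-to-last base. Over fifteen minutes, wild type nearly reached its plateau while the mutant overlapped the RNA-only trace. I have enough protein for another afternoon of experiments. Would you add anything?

I would use that afternoon for a longer read. Your substrate needs two excisions to give a signal, and the resulting lag should lengthen as catalysis slows. Stopping before wild type has even finished cannot distinguish a weak enzyme from an inactive one. Your mutant may well stay flat, but findings differ between laboratories for unknown reasons, so check your own preparation.

Raise nsp14 to 100 nM and nsp10 to 1 µM. Use 10 µM RNA and 2 mM magnesium at 30°C, and follow it for a couple of hours beside an enzyme-free blank. Include dilutions of free reporter to establish the smallest conversion you can see.

On that plate, test every separately purified protein by itself, including the mutant, as well as the mixtures. Should a rise appear, similar activity from a lone subunit would suggest RNase contamination. Activity confined to the mixture would favor the mutant's own catalysis, with wild-type carryover still possible. Examine the products on a gel too.

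Finally, replace "abolishes" with a statement that activity was or was not detected, giving the conditions and detection limit.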